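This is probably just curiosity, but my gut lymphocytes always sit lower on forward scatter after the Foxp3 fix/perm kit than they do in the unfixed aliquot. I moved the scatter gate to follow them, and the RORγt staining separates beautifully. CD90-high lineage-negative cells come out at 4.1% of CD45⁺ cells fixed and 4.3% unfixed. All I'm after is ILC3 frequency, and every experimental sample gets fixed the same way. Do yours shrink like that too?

That shrinkage is normal with Foxp3 fix/perm buffers. Fixation and permeabilisation change cell size and refractive index, so forward scatter drops, and moving the gate to follow the cells was right.

Your 4.1% versus 4.3% gives no hint of meaningful selective loss, and with clean RORγt separation and every sample fixed alike, your ILC3 frequencies should compare well. Just make sure the forward scatter threshold sits below the shrunken lymphocytes, then save those settings and carry on.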